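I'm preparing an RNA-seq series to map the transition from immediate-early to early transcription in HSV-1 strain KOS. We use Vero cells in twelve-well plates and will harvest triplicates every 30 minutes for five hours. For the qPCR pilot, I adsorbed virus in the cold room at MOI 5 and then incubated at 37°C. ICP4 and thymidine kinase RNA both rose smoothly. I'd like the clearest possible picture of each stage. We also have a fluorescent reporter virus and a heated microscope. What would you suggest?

Most people would first shorten the entry window, perhaps with an acid wash. That is unlikely to help much. Even when genomes enter nuclei within minutes of one another, the middle half of cells takes most of an hour to switch on, longer than your sampling interval. Much of the variation apparently lies inside the nucleus. Direct evidence on acid washing is lacking, but it acts further upstream.

Your most useful change is to incubate at 39°C, which compresses onset while leaving its median about the same. Dose comes second.

Grow the cells in their usual serum, as starving them adds no evident benefit to this protocol. Inoculate at MOI 20. Your present dose already infects over 99% of cells, but more virus cuts the wait from first to median onset by about half, with little effect on the interquartile range.

Allow an hour of attachment at 4°C, rocking each quarter hour, and give one cold PBS wash. Then bring the cells rapidly to 39°C, counting that as zero. In imaging chambers, pipette in one volume of ice-cold medium against overheating and immediately add four volumes at 42°C. For your plates, measure what this achieves in a dummy well first. Use a separate plate per harvest so the others never cool, and put mock wells on each, because heat itself alters host RNA.

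Before sequencing, film replicate wells at 37°C and 39°C, taking frames ten minutes apart and following a few hundred nuclei in each. Fit each early rise with a quadratic and call its baseline crossing the onset. Compare both the interquartile range and the more outlier-prone first-to-median interval.

Confirm with native ICP4 as well, since the evidence leans on a heat-responsive CMV promoter. Don't count on tighter late gene expression. If your conclusions must apply at 37°C, stay there and expect mixed stages.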